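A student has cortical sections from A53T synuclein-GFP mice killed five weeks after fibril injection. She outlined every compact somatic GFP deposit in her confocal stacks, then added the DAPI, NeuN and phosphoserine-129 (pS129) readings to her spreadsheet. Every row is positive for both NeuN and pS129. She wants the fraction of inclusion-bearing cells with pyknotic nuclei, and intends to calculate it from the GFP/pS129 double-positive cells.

These counts arise from two populations: a fraction q of inclusions lacking pS129, with pyknosis rate a, and the remainder, with rate b. Adding their contributions gives qa + (1 − q)b. Double-positive counting returns b, so it falls short by q(a − b). That matters when unstained inclusions sit in dying cells.

Here, deposits were found by GFP alone and all stained, so q = 0 and the shortfall vanishes. All hosts are neurons, so no long-lived astrocytes dilute the fraction. She should divide pyknotic double-positive cells by all double-positive cells in each mouse, as intended.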